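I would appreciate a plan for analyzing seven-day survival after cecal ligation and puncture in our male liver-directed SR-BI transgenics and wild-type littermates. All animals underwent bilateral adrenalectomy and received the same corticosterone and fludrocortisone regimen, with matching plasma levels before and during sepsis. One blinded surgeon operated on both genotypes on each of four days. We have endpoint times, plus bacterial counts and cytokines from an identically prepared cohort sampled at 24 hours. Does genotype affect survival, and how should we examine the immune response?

You can compare the genotypes directly. Hepatic SR-BI overexpression complicates survival studies when mice rely on their own adrenals, because depleted cholesterol stores can limit corticosterone output. Your animals have no adrenals and have matched steroid exposure, so that mechanism cannot separate the groups. Additional steroid and vehicle arms are unnecessary for this question.

1. Define the event as death or euthanasia at the predefined humane endpoint, timed from cecal surgery. Censor animals still alive on day seven. Apply the same exclusion rules to both genotypes and account for every mouse.

2. Draw Kaplan-Meier curves with the numbers at risk underneath. Report seven-day survival for each genotype with a confidence interval.

3. Test the difference with a log-rank test stratified by surgery day, since the severity of the procedure can vary between sessions.

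4. Estimate the hazard ratio and its confidence interval with a Cox model using the same strata. Check proportional hazards. If that assumption is clearly violated, report the difference in restricted mean survival time through day seven. Keep additional covariates to a minimum if there were few deaths.

5. Compare bacterial counts and cytokines on a log scale, treating each mouse as one observation. Use a method that accommodates values below detection, and adjust for multiple testing across the cytokine panel. Report any deaths before sampling, because survivors may not represent their whole group.

6. Interpret the outcomes together. Poorer survival with more bacteria would justify testing phagocyte recruitment and killing. Poorer survival with similar bacterial burdens would direct attention toward inflammatory injury or tissue tolerance. A wide interval around no difference would leave the question open.

Describe any survival difference as an effect of genotype in males under fixed steroid replacement, and use the immune measurements to choose the next mechanistic experiment.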